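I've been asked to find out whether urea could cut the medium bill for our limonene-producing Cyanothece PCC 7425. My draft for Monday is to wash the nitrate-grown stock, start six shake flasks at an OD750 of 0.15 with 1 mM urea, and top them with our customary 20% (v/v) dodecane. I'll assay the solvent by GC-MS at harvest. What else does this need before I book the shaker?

I can't just copy our nitrate routine. This strain hardly minds dodecane on nitrate, but covering a thin urea culture from the start costs both growth and limonene, so I'd make urea look worse than it need be. Three days without solvent softens that loss, although I should still budget for half our nitrate yield at best. I'll keep solvent-free flasks on both nitrogen sources too. If urea lags even there, I'll work on the medium next, and if only covered flasks lag, I'll revisit the overlay. I'll inoculate Monday and add dodecane Thursday, at 72 hours.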